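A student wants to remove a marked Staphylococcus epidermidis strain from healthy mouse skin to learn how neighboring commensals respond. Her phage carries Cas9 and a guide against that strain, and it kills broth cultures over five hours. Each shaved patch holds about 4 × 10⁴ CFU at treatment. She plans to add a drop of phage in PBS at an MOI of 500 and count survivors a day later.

**1. What should she change first, and why?**

She should deliver the phage in hydrogel. A small drop dries on skin in roughly 15 minutes. Even if adsorption and DNA injection are complete, the bacteria still have to produce Cas9 and its guide, which probably requires them to stay hydrated. A good construct can therefore show no killing despite a large dose.

**2. How should she prepare and apply the treatment?**

She should pick a sterile, water-based gel without antimicrobials and verify that it harms neither phage nor strain. The dose is MOI × CFU, or 2 × 10⁷ particles. Dividing by a stock volume of 10 µL gives a required titer of 2 × 10⁹ particles/mL. Shortly before use, she gently mixes that volume into about 40 µL of gel. She prepares non-targeting phage and phage-free gel the same way, since moisture alone can alter growth.

Using a positive-displacement pipette, she doses the anesthetized mouse and covers the entire patch. The layer stays wet while the animal recovers alone without loose bedding. A pilot should establish whether moisture lasts through her five-hour killing time. If the gel dries or is groomed away, every group needs more gel or a non-absorbent cover, and bacteria on the cover must be recovered at harvest.

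**3. How should she judge the outcome?**

Killing equals mean log₁₀ CFU with non-targeting phage minus mean log₁₀ CFU with targeting phage, in the same vehicle. If it is near zero, she should check hydration before changing dose or guide. Support for gel is limited to S. aureus, and improved retention or contact might explain the benefit. Running both phages in PBS as well will show whether the vehicle matters for her species.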